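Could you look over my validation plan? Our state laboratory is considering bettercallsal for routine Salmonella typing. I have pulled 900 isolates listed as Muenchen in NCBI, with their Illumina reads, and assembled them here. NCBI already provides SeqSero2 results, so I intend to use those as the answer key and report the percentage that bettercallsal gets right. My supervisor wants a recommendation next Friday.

That percentage could blame bettercallsal for problems in your answer key. Your own SeqSero2 run may contradict several percent of stored calls, mostly in one direction, enough to explain most apparent errors. Evidence across serovars is thin, so measure this for Muenchen.

Start by running SeqSero2 locally, bettercallsal on reads and SISTR on assemblies. Keep every call separate, including SISTR's three outputs, and calculate matches divided by isolates compared for each pair of sources. Set aside probable mixtures, count incomplete formulas separately, and sort conflicts by alternative serovar and antigen.

Next, build a fliC, fljB or rfb tree for each disputed antigen, including undisputed isolates and confirmed references. Cluster cgMLST profiles and gene content separately. Don't let SISTR's cgMLST name break ties, since it can call an antigenically different relative Muenchen.

Relabel groups when local calls, tree and clusters agree against NCBI. Leave those supported only by genome similarity unresolved.

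On Friday, present results with and without unresolved groups. Call them concordance, because bettercallsal's reference labels also come from NCBI.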